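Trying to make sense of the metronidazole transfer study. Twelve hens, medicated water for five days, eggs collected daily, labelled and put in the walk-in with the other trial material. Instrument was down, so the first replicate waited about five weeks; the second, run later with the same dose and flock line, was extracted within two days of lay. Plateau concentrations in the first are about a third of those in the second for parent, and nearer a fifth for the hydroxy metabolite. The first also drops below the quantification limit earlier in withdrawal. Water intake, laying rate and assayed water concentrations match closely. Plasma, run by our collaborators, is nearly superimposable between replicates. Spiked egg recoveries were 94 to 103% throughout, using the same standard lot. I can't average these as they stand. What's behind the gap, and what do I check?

The likeliest cause is degradation in the first replicate's eggs during five weeks in the walk-in, assuming it is a chiller. A month at 4 °C can remove over half the metronidazole in egg and more of the hydroxy metabolite, enough to explain both your gap and the earlier fall below the quantification limit. Matching plasma and intake argue against different exposure. Spikes and internal standards added at extraction cannot reveal storage loss.

1. Freeze all remaining material now, at −20 °C or colder, in light-protected aliquots. This preserves only what is left.
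2. Check the temperature log and each egg's lay-to-extraction interval. If intervals varied, older plateau eggs should read lower.
3. Pool fresh or promptly frozen incurred egg, assay it in triplicate, and compare walk-in and frozen aliquots at one, two, three and five weeks. Include intact eggs if available, since homogenate may behave differently. Fresh egg spiked before storage is a weaker substitute.
4. If nothing declines, compare homogenisation, yolk-to-white proportions and calculations between replicates, particularly around the instrument repair.

Use the second replicate for transfer and depletion estimates, and report the first separately as compromised, with its storage time and temperature. I wouldn't apply a correction factor, because losses may vary between eggs and results below the limit cannot be recovered. The first would also suggest too short a withdrawal period.

If you need another replicate, homogenise and freeze on the day of lay, with stability controls stored alongside. Both compounds should keep for a month at −20 °C, but verify anything longer.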